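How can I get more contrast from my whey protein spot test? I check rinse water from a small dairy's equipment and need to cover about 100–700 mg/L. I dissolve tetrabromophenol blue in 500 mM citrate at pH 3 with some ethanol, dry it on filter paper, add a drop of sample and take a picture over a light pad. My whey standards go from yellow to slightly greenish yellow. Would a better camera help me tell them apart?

Your combination of pH 3 and very strong citrate stands out, because you are drying it on paper and testing what is mostly water. That pH is conventional for keeping the blank yellow, but on filter paper one unit higher can give two to three times the slope. Nobody is sure why, though the wet spot's pH can differ from that of the stock. Try the following before buying a camera.

1. Apply 100 mM citrate at pH 4 and let it dry. Then apply 5–10 mM dye and dry again. Separate drying gives better sensitivity than premixing.

2. Make matching papers at pH 3 and pH 5. Run a blank and standards in triplicate on all three in one sitting, with fixed lighting, and record the red channel at 15 minutes.

3. Fit each calibration and note its slope and linear range. Calculate the detection limit as 3.3 times the standard deviation of the intercept divided by the slope's magnitude. Choose from these numbers, and accept a greenish blank if they are better.

4. At the chosen pH, try 10, 100 and 250 mM citrate. Very weak buffer can roughly double the sensitivity you would get at 500 mM, although the line may bend towards the top of the range. Check the pH again if you change the strength greatly.

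5. Compare standards made in saline with standards made in protein-free rinse water. Buffering from hard water or cleaner residues could overwhelm the dried citrate and look like protein. If that happens, strengthen the buffer or lower the pH.

6. Add known amounts of whey protein to real rinses and confirm that you recover them.

These starting values come from one laboratory using bovine albumin. Whey is a mixture and may respond differently, so keep your whey standards and let the comparison in steps 2 and 3 decide.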